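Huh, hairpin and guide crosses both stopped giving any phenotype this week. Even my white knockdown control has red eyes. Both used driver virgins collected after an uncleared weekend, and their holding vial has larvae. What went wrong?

Your driver females had almost certainly mated before you collected them. Virgins can lay eggs, but those never hatch, so larvae in the holding vial mean at least some weren't virgin. Over an uncleared weekend they had plenty of time to mate with their brothers, and they store that sperm. Many of the offspring you scored would therefore be plain driver stock with no hairpin or guide, which explains both crosses failing together and the red eyes in your white control.

Discard those females and reset the crosses. Clear every adult from the driver bottles, checking for flies stuck to the food or plug, then collect within 8 hours at 25°C or about 16 hours at 18°C. Collecting morning and evening, with the bottles at 18°C overnight, works well. If a bottle hasn't been cleared, take only very pale, soft females with the dark meconium spot showing in the abdomen. Hold them in groups of 10 to 20 for three or four days at 25°C, and use only vials with no larvae. One stray male can spoil a whole vial, so look over them twice.

The existing crosses may contain some correct offspring, but I'd only use them if a marker positively identifies the intended father's chromosome. Eye colour often won't do, because the driver usually carries mini-white too. Otherwise, treat this week's results as uninformative.

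Include the white control in the repeat, as it should lose pigment again. If it stays red with proven virgins, check that the incubator is at the right temperature, then cross the driver to UAS-GFP. No signal would suggest a contaminated or mislabelled stock, which you should replace from a backup.

For future weekends, clear the bottles on Friday and leave them at 18°C, so that Monday's bottles still have plenty left to eclose after you clear them again. You can also isolate dark pupae in individual tubes, which guarantees that any females emerging are virgin.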